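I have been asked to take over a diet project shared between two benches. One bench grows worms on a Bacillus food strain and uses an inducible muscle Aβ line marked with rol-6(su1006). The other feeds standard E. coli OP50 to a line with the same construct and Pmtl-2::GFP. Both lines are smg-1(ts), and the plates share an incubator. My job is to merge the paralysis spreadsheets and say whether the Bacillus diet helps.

Before merging anything, I notice that every worm on Bacillus is a Roller and every worm on OP50 is green. My instinct says that a twisted worm should give out first, but in this model Rollers paralyze later than GFP animals with the same construct. I could end up crediting the food for a delay that comes with the strain.

Could I put marker into a regression? No, it coincides exactly with diet. Nor can I subtract a standard Roller lag, since the evidence covers just a few lines and integration site or copy number might play a part.

So I need new plates. I will split each line between both foods, shift synchronized L3s from 16°C to 25°C together, and score every two hours, starting at hour 12 to catch the green worms. For each line, in at least three runs, I will calculate the time to 50% paralysis on Bacillus minus that on OP50.

A real dietary delay should appear in both lines. If it does, I will blot for Aβ to see whether the food merely lowers expression.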